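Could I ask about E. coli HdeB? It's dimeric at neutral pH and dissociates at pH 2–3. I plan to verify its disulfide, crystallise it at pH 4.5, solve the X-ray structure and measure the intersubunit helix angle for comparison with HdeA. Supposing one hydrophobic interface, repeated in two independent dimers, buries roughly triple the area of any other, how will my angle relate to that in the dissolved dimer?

I'll picture myself as an HdeB dimer leaving the purification column. Each of my chains is stapled by its disulfide, and a hydrophobic core holds the two together. Then I'm mixed into a drop at pH 4.5. Some of my carboxylates take up protons almost at once, so could I come apart while I wait? That would require conditions much nearer pH 2–3. At 4.5 I remain a folded dimer, perhaps with livelier loops, and as the drop concentrates over hours and days, association is favoured further.

Next I join the lattice, and neighbours press on me. Could they force a pairing I never adopt in solution? They would have to outcompete an interface that is hydrophobic and buries about three times the area of any other contact. They would also have to produce the same false arrangement in two independent dimers with different surroundings. That is very unlikely. Small contacts can shift my loops or tilt my helices by a few degrees, but a misleading comparison with HdeA would need a distortion as large as the difference being claimed.

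Finally I'm briefly soaked in cryoprotectant, plunged into liquid nitrogen and irradiated. Cooling tightens my packing slightly, and X-rays may break some of my disulfides, but by then I'm frozen in place and my subunits cannot swing round. The state being measured is still the one I brought into the drop.

So I expect your angle to closely match the average angle of the dissolved dimer at pH 4.5, within roughly several degrees, and probably to represent the neutral dimer well too. Measure it across the large interface in both dimers, using their spread as a rough guide to packing effects, and define the helix axes identically for HdeA. A difference of tens of degrees would be a real difference between the proteins, whereas a few degrees would mean little.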